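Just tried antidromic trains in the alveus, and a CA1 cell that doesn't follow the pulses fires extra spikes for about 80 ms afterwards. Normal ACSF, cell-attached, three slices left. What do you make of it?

My best bet is synaptic excitation from neighboring pyramidal cells that you did activate antidromically. Their collaterals strongly drive oriens interneurons and sparsely contact other pyramidal cells, so this would be expected in an interneuron and more interesting in a pyramidal cell. The main alternatives are current spreading to CA3 or CA2 axons in oriens, and potassium buildup if the trains are long.

If you still have the cell, collect about 20 trials, 20 seconds apart, and compare one pulse with five. Then wash in 10 µM NBQX plus 50 µM D-AP5. Losing the extra spikes while the antidromic population spike persists supports glutamatergic transmission. If they survive, suspect potassium, or metabotropic or cholinergic excitation.

Use the first remaining slice to reproduce the effect at low current, then move the electrode into oriens. A lower threshold there suggests current spread. In the second, cut CA1 off from CA3, CA2 and the subiculum to remove loops through them, remembering that severed axons remain excitable. Save the third for whole-cell recording near -70 mV, looking for an EPSC barrage during those 80 ms, with biocytin to identify the cell.

Apply blockers last in each slice, since NBQX washes out slowly, and note soma position and spike width in case the fill fails.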